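Can waiting make a real difference disappear? I've been reading about natural killer cells in mixed blood cultures. Low oxygen depresses their interferon output at three days, but after a week they outdo the controls, probably because control cells divide and produce less.

Then there are T cell receptors, ranked by an activation marker that they induce. A strong receptor leads at four hours, but the marker approaches a ceiling, and a weak one can draw level overnight. The mechanisms differ, yet both comparisons lose their early message as the cells carry on.

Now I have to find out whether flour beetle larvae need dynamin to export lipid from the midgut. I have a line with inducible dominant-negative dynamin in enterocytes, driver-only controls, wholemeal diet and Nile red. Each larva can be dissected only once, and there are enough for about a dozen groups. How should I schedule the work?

I too will start a response in cells that go on adjusting. Induction is my stimulus, and the excess of droplets over controls is the gap that might close. Sampling only late could make dynamin look dispensable. Here, though, I suspect that the treated guts would change course, so watching the controls won't be enough.

My reason is Drosophila. In its larvae, blocking dynamin builds up droplets within 3–6 hours, but they are strongly reduced by 24, possibly because uptake also fails. About 6 hours is the harvest time there. Beetles may differ, so I'll spend my groups on both genotypes at 0, 3, 6, 9, 12 and 24 hours, and adopt the earliest time showing heavy loading.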